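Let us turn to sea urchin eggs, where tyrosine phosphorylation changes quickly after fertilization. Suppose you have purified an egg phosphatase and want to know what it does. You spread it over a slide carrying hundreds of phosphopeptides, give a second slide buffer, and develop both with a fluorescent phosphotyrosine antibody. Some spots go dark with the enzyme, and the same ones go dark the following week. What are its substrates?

You cannot say yet. Imagine a protein that grips certain peptides and does no chemistry at all. It shuts out the antibody, and it does so every week.

So ask three questions. First, does darkening require catalysis? Apply the same concentration of an inactive mutant and compare fractional losses, one minus treated over buffer. A dead enzyme can even give more hits than a live one. We have little evidence on how often, so run yours. Follow up overlapping hits, because cysteine mutants can trap substrates.

Second, is the protein still there? Look with an antibody against it. Then wash fresh treated and buffer slides in six molar and three molar urea, twenty minutes each, rinse in water, and stain. If a spot comes back, its phosphate never left.

Third, and decisively, can you find product? React your best peptides in solution, beside a known substrate and a random non-hit. Stop aliquots over time with one percent trifluoroacetic acid, and separate the two forms by HPLC. When your hits convert and the non-hit does not, you may call them substrates.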